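A neuroscientist who destroys nerve fibres expects them to stay destroyed. Yet after a local lesion in a rat's orbitofrontal cortex, serotonin can climb back to normal in roughly three months, probably as surviving cells sprout new fibres. Checking only at the end suggests that the surgery failed.

Vision researchers can be fooled within seconds. A still image that seems to move can make the pupil shrink briefly and then recover. Skip the start of the recording, and the image appears simply to enlarge it. The biology differs, but in each case recovery outruns the observer.

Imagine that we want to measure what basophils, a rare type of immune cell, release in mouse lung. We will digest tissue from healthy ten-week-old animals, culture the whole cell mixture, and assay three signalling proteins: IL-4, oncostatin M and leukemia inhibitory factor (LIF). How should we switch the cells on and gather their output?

Once again we are delivering a jolt and choosing when to look, with the risk that part of the reaction will have ended. An activating antibody replaces the lesion or picture, and secreted protein replaces serotonin or pupil size. LIF happens to be the fleeting one, elevated at 3 hours but not at 24, so a next-day harvest could overlook it.

No analogy will choose the antibody. Ba13, which targets CD200R3 and activates other basophil preparations, can draw none of the three proteins from lung digests at 1 µg/mL, for reasons unknown. MAR-1, which targets the IgE receptor subunit FcεRIα, can elicit all three without pretreatment.

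Give a million cells per well MAR-1 at 1 µg/mL, and collect at 3 hours, while background is lower. Other laboratories have had mixed results, so try Ba13 alongside, and verify that IL-4 exceeds its level with a matched, irrelevant antibody.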